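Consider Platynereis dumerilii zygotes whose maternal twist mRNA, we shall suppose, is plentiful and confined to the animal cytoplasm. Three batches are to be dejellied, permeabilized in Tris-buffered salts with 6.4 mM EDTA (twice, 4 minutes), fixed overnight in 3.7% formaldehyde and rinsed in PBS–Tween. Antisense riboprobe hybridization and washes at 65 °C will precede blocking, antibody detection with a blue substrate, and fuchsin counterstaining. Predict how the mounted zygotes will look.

The antisense probe pairs with twist mRNA, and the enzyme-linked antibody deposits an insoluble blue product where the probe has bound. Removing the jelly and permeabilizing the egg envelope give these reagents access, while formaldehyde holds the transcript in place. Eight minutes in EDTA-containing salts is a brief treatment, unlikely to disperse an abundant, localized message before fixation.

Could the zygote's own alkaline phosphatase produce blue colour elsewhere? It would have to survive overnight fixation and then hours of hybridization and washing at 65 °C, which ordinarily inactivate it. The hot washes also remove poorly matched probe, and blocking limits nonspecific antibody binding, so background should be faint beside a plentiful target.

Zygotes from all three batches will show a strong blue to blue-purple patch in the clear, yolk-free cytoplasm at the animal pole. It will look like a cap from the side and a disc from above. The yolky vegetal region will lack specific blue signal and appear pink to red from the fuchsin.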